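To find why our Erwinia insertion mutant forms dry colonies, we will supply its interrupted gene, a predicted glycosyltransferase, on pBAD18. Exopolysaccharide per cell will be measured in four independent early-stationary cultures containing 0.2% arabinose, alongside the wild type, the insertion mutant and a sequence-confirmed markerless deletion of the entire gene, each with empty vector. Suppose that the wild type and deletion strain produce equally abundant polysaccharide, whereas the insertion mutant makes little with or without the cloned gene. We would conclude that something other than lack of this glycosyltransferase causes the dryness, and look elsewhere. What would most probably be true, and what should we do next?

Could the complementation have failed for a trivial reason? Yes. Many Erwinia strains consume arabinose, so the inducer may be depleted by early stationary phase. The cloned gene might then be poorly expressed. Taken alone, the failed rescue tells me little.

Does that undermine the conclusion? No, because the deletion needs no inducer. It lacks the whole gene and still makes abundant polysaccharide. Arabinose could feed polysaccharide production, but every strain receives it. The insertion mutant also remains defective in those cultures, so the assay can detect the difference that matters.

Could neighbouring cells be supplying what the deletion lacks? The strains grow separately, so I dismiss that. Could the deletion carry a suppressor? That is possible, but I think it unlikely. Blocked polysaccharide assembly can tie up the lipid carrier and select for new mutations. Those usually shut the pathway down, and would rarely restore full output.

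So what does an insertion do that a clean deletion does not? It can block transcription of downstream genes. Glycosyltransferase genes often sit in operons with other synthesis and export genes, which makes this my leading explanation. The cassette might instead drive a neighbouring gene or leave an interfering protein fragment. The original strain could also carry an unrelated mutation, perhaps in the Rcs regulators. Rebuilding the insertion would separate that last possibility from the local effects.

I am confident that your conclusion would be sound under these growth conditions. A polar effect is the most probable cause, though I am less sure of that without the gene map. Next, recreate the insertion in a fresh wild type. If it turns dry, measure downstream transcripts and try rescue with the downstream genes. If it stays mucoid, sequence the original mutant's genome.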